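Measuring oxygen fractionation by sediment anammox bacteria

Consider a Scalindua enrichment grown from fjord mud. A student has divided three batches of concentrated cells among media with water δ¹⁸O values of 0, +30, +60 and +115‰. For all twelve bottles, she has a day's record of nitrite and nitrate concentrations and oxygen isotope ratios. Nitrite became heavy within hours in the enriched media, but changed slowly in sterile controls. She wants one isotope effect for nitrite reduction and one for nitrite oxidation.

She should begin with twelve separate fits. A true isotope effect is independent of the water's composition, but a fitted one can drift when cells exchange nitrite oxygen quickly. The likely, though unconfirmed, reason is that the label amplifies exchange the model misses. A single fit would blend that drift into plausible values.

1. Write isotope mass balances with the exchange term k(δwater + εeq − δnitrite). Fix εeq at its abiotic value, about 12‰ at 30°C, and add a fitted biological rate to the sterile rate to obtain k.

2. Describe new nitrate as ⅔δnitrite + ⅓δwater − E, where E is two thirds of the oxidation effect plus one third of the water incorporation effect. Permit either sign, and check whether posteriors differ from priors.

3. Graph each bottle's parameters against its water δ¹⁸O. Include E, which can drift despite being better constrained. Combine bottles only if there is no trend.

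4. If there is one, refit with k held at successive shared values. Report surviving drift as model uncertainty.

For field use, the 0‰ estimates are a reasonable choice, although they too could be biased. The full range belongs in sensitivity tests.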